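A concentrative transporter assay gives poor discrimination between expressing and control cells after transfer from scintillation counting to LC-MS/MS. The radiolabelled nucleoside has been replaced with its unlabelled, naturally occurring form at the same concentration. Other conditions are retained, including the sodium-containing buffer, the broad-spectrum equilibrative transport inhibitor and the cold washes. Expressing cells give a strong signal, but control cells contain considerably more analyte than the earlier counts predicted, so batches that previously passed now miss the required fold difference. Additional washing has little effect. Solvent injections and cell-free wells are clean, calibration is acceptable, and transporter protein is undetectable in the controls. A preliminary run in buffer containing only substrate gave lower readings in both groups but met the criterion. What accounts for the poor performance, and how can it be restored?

The likeliest cause is endogenous nucleoside trapped by the equilibrative transport inhibitor. Scintillation counting detected only added tracer, whereas LC-MS/MS also measures nucleoside generated by the cells. Blocking its efflux would raise the background in both groups and compress the ratio, explaining why washing fails and the inhibitor-free run passed.

- Trapping is unproven, so incubate both lines without substrate, with and without inhibitor. The inhibitor alone should raise the signal.
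- Try 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 but leaves ENT2 as an exit, or omit the inhibitor during uptake and retain it in the cold washes. Compare both with the current condition and choose by expressing/control ratio, repeating this for each substrate. Revalidate linearity and sodium dependence, since equilibrative transport will now contribute.
- Alternatively, restore specificity with a stable-isotope-labelled substrate, ideally at least 3 Da heavier, and a differently labelled internal standard. The inhibitor can then stay.

Subtracting matched no-substrate controls removes background, but can make ratios unstable.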